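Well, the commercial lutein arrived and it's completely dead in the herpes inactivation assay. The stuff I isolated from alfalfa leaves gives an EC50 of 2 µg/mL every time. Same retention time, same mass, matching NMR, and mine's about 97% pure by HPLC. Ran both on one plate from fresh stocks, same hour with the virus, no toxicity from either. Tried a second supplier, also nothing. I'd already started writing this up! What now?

My best bet is that the activity belongs to something in the other 3%. From green leaves, the prime suspects are chlorophyll breakdown products such as pheophorbide a or the pheophytins, which can follow carotenoids through purification and inactivate enveloped viruses. At 3%, an impurity would need an EC50 of 60 ng/mL, which is plausible for pheophorbide a. Light can boost it, but activity after dark incubation doesn't rule it out. It isn't that potent in every assay, so check it in yours.

First look at your HPLC run at 410 and 650 nm, since lutein doesn't absorb at the latter and purity measured at 450 nm can hide a lot. Quantify pheophorbide a against an authentic standard, then run the standard's curve with your virus, cells and lighting. Use that to predict the effect of the amount present in 2 µg/mL of your material.

- If it predicts about 50% inhibition, the pigment could explain everything. Confirm by LC-MS and by spiking that amount into commercial lutein.
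- If it predicts clearly less, consider another passenger, such as other chlorophyll derivatives, oxidised fatty acids or alfalfa saponins. The last two are nearly invisible at 450 nm, so use MS or evaporative light scattering detection.
- Less likely, your sample contains active lutein isomers or oxidation products. Compare the samples on a C30 column, and put commercial lutein through your isolation procedure to see whether it gains activity.

Whichever it is, the decisive experiment is to rerun your material on HPLC, collect everything including the final wash, and assay each fraction at its original proportion. Activity away from the lutein peak, beyond what pheophorbide a explains, gives you your new target. If it stays with the peak, try a different column chemistry, and if it vanishes, recombine the fractions to check for a joint effect. Save some untouched original at minus 80 °C in the dark first.

Hold the claim that lutein is the antiviral, but keep the draft. Your isolation and assay work remain usable, the commercial samples become key controls, and identifying the real active could make a better paper, though pheophorbide a itself is already a known antiviral.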